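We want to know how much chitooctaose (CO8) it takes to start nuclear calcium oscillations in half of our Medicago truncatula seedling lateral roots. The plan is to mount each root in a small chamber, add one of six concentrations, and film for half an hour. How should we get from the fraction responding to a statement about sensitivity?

A quick curve fit would mistake the starting dose for a sustained one. Responses depend on exposure over time, and these roots remove roughly half the CO8 in 10 minutes. Active fragments rule out simply halving the dose, so slow the loss itself. Apply 1 mM acetazolamide for 30 minutes beforehand and throughout exposure, with parallel 0.1% DMSO controls and matched solvent. Protection is partial, and calcium responses become faster and more sensitive. Because the drug might also sensitise roots directly, report both midpoints as starting doses, each labelled with its treatment.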